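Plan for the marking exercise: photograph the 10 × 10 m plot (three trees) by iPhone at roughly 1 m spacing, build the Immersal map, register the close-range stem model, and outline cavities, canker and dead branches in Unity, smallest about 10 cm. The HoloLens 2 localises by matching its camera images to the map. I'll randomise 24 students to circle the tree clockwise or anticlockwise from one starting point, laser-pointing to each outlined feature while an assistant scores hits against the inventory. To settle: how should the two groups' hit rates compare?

A hit depends on the headset placing an outline on the correct part of the tree and the student pointing to it. Walking direction matters only if it changes one of those steps.

Image matching is sensitive to viewpoint, so a map photographed facing mainly one way could favour one route. However, students in both groups will face the stem from much the same positions, simply in reverse order. Photographs at roughly 1 m spacing should provide overlapping views, and the headset's own tracking bridges brief gaps in matching. Any poorly mapped side is encountered by both groups.

Tracking drift could also differ, since features seen early by one group are seen late by the other. To change the comparison, offsets would need to approach 5 cm, the half-width of the smallest features, and fall unevenly between routes. Errors of a few centimetres are plausible and may cost some small or high targets, but one short circuit with relocalisation gives little opportunity for a directional difference. Any error in registering the stem model is shared.

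The two groups should therefore have similar hit rates, with no systematic advantage for either direction. Misses should concentrate on small, high or partly hidden features in both.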